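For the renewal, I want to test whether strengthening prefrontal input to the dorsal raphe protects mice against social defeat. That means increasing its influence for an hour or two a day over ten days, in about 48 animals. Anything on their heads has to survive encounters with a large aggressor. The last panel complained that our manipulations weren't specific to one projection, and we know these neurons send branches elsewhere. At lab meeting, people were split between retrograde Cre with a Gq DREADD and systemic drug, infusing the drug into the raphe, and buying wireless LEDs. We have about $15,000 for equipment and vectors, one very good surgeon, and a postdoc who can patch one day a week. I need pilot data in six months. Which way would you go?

I'd express hM3Dq in prefrontal cortex and infuse the drug into the raphe, but only if it strengthens this synapse in slices. That answers the panel, suits an hour or two of modulation, and needs only a low, capped cannula. Retrograde Cre with systemic drug selects the right neurons but activates all their branches, inviting the same criticism.

The main risk is that hM3Dq at terminals can suppress evoked release, so you could spend ten days weakening the input. This doesn't happen in every pathway, so have your postdoc measure the direction first. Inject about 300 nl per side of AAV-CaMKII-hM3Dq into ventromedial prefrontal cortex, adding ChR2 in six to eight slice animals, and prepare a few ChR2-only controls. After six to eight weeks, measure evoked and spontaneous EPSCs and paired-pulse ratio before and during 10 µM CNO. Smaller evoked currents with a higher ratio suggest reduced release. Record from both serotonin and GABA cells, because this input drives substantial feedforward inhibition and could worsen avoidance.

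If evoked transmission increases, inject the main cohort by month three, run defeat in month five, and finish histology in month six. Use four groups of twelve, crossing hM3Dq or mCherry with CNO or vehicle, and treat the result as an effect size estimate. I'd start with 200 nl of CNO over two minutes, 15 minutes before defeat. Working concentrations range from a few micromolar to 1 mM, so find the lowest that changes raphe Fos in spare mice, checking cortex and a collateral target too. Fos doesn't measure release, so it can't replace the slices.

Angle the guide 20 to 30 degrees to miss the sinus and aqueduct, and secure it with adhesive cement and a screw-on cap. Put a few mice through ten infusions and real defeats early, to check tissue damage and implant survival. Vectors, cannulas, drug and a pump should cost roughly half your budget, but hold the main order until the slice results are in.

Wireless LEDs are better if timing matters or CNO leaves evoked currents unchanged or smaller, but they could consume your budget, and antidromic spikes can still recruit branches. Choose fully subdermal devices if you switch. If LEDs are unaffordable or repeated infusions prove too damaging, use retrograde Cre with systemic DCZ for the pilot, confirm that it drives raphe cells, map the collaterals, and propose terminal inhibition in the raphe as the renewal's specificity test.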